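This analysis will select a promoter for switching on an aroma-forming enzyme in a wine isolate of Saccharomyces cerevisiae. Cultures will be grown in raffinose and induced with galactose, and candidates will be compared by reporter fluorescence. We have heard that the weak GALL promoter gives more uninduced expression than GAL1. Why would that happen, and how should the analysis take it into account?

The cause is unsettled. Truncation may break a Gal4 site pair needed for Gal80 repression, or other lost sequence or altered chromatin may raise basal transcription. GALL's greater raffinose leak, despite roughly 50-fold weaker induction, is established for single-copy reporters at URA3 in W303, so we will check our isolate.

We will measure verified single-copy, degron-free reporters at steady state in raffinose, subtract reporter-free autofluorescence, and divide by the corrected GAL1 signal after overnight log-phase induction. We will adopt single-copy, full-length GAL1, with stocks on glucose, unless another candidate leaks less.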